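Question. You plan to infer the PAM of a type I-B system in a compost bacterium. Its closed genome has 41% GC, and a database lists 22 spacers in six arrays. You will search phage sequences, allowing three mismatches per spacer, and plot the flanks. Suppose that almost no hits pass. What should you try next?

Model answer. The queries were cut out by software that had only four or five repeats per array from which to locate the edges. With so few copies, degenerate outer ones probably shorten the consensus, leaving constant sequence attached to each variable piece.

Here that would put repeat bases in every spacer. Each matches a target only one time in four, so eight add about six mismatches. Real targets would fail the filter, and we would wrongly blame poor sampling of phages.

Before searching more widely, compare the spacers with one another. Group them by repeat family, orient them, and stack distinct spacers by their 5′ ends, then their 3′ ends. If several consecutive terminal columns are nearly invariant, return that block to the adjoining repeat, cutting where conservation collapses. A single conserved base does not justify trimming. Confirm that the extended internal repeats agree, and rerun the search with the same filter.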